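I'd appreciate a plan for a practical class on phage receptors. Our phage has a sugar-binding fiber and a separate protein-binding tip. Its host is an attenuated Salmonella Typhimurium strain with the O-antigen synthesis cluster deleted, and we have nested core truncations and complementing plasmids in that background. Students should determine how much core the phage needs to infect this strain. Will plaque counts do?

Yes, use the standard panel. Counts can deceive when the parent is smooth, because truncation then takes O-antigen away too and may expose a protein that substitutes for a required sugar. Your starting strain already lacks the synthesis cluster, so no mutant undergoes that extra change.

Have students titre one lysate on the parent, each truncation and each complemented strain, and express the counts relative to the parent. Where plaquing is normal, they should call the missing portion unnecessary in this host. Where a mutant resists until complemented, they should call that part of the core required.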